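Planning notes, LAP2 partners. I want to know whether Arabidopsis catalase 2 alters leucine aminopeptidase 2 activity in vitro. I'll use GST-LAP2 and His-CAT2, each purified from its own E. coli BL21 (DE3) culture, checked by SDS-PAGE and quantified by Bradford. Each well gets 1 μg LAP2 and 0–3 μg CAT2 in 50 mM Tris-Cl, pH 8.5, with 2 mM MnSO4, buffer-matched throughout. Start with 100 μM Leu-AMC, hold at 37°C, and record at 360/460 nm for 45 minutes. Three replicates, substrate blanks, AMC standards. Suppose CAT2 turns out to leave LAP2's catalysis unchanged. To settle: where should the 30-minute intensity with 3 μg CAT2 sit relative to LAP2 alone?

Your signal is free AMC, so with LAP2's catalysis unchanged, CAT2 could move it only by supplying fluorescence of its own or by hiding some.

The first possibility is that the CAT2 preparation brings along an E. coli aminopeptidase, such as PepA or PepN. These can cleave Leu-AMC, and your substrate blanks would not reveal them. However, you have a full microgram of LAP2 working in conditions that suit it. A contaminant at roughly 0.1% of the CAT2 would be 3 ng, and would need about thirty times LAP2's specific activity to add even 10% to the signal. That is possible with a dirty preparation or weak LAP2, but these enzymes have no particular reason to enrich with a well-washed His-tagged protein. Catalase itself neither cleaves this substrate nor fluoresces appreciably at these wavelengths.

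The second possibility is that catalase's haem absorbs the excitation or emission light. Three micrograms is about 50 pmol of subunit, or roughly 0.25–0.5 µM in an assumed 100–200 µL well. Even at the Soret peak near 405 nm, that gives an absorbance of only about 0.03 through the well, and it is considerably lower at 360 and 460 nm. Losing 10% of the signal would take about 0.1 summed across your two wavelengths, so I would expect a loss of only a percent or two.

The blank-corrected 30-minute intensity with 3 µg CAT2 should therefore be essentially the same as with LAP2 alone, a ratio of about 1.0 within pipetting scatter, and the progress curves should overlap. A well containing CAT2 and substrate without LAP2 is a cheap confirmation, and I would expect it to stay near the blank. Use your traces to confirm that 30 minutes is still in the linear phase before reading equal intensities as equal rates.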